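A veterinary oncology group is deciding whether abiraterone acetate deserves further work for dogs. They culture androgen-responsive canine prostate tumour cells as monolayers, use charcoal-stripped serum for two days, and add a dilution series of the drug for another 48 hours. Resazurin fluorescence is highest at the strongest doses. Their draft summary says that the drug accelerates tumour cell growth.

Question 1. What would that quick conclusion get wrong?

It treats extra fluorescence as extra cells, although the reading also depends on each cell's reducing activity. In androgen-deprived human prostate cancer monolayers, abiraterone acetate can push the signal up with dose while DNA and ATP remain level or decline a little. The group could reject the drug for stimulating growth that never occurred. The evidence comes from related human lines in one laboratory, so canine cells need their own check.

Question 2. How should they repeat the experiment?

The change that matters most is to base cell number on DNA or direct counts. They should first titrate cell density and dye incubation to find the linear range, beginning with 3% reagent for two hours. They then need matched wells for resazurin, DNA and ATP at all doses, along with a look at morphology.

Vehicle controls belong in both complete and stripped serum. The stripped one is the reference for drug effects, since serum stripping can lower every readout by itself. Wells holding drug and dye without cells will test for direct chemical reduction. However, neither a clean result there nor a straight untreated calibration line rules out altered activity in treated cells.

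Question 3. How should they analyse and word the result?

They should subtract blanks, convert each measurement to a fraction of vehicle, and compute R = relative fluorescence / relative DNA for each dose. The percentage by which resazurin exaggerates DNA-estimated cell number is 100 × (R − 1).

An R consistently above one in independent experiments supports the wording "increased reducing activity per unit DNA". It does not identify the enzymes responsible. The claim of faster growth survives only if DNA or counts go up, and any claim of killing requires a separate cell death assay.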